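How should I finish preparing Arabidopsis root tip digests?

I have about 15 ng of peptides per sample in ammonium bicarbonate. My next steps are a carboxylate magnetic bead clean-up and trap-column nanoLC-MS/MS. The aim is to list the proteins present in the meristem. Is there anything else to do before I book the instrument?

A list made that way will probably underrepresent hydrophobic peptides, and you could mistake handling losses for absence from the meristem. Adsorption is the likely cause. Reaching for 1% SDS makes matters worse: around 10 ng, expect to keep only a quarter of your identifications, even though the beads cope with 5% at 250 ng.

The useful carrier is polyethylene glycol, despite its reputation as a contaminant. At 0.01–0.1%, it can outweigh the clean-up losses altogether.

For 0.1%, put 0.75 µL of 2% aqueous PEG (equal parts 200, 400, 600, 3000, 4000 and 8000) into 14.25 µL digest. Only then mix in 6 µL beads at 50 µg/µL and 399 µL acetonitrile. Allow five minutes for binding and two on the magnet. Remove the liquid, give two 500 µL acetonitrile washes and collect two 54 µL elutions in 2% acetonitrile. Clarify, concentrate and acidify, with 0.001% PEG 20,000 in the final vial.

Support comes from just one laboratory, so check both concentrations against no additive and untouched clean digest, watching late-eluting peptides especially.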